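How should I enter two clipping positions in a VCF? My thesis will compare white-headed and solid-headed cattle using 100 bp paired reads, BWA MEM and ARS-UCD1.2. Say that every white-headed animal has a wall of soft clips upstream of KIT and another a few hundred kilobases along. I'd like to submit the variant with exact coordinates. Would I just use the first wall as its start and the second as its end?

No, you need to read through each wall before either becomes a coordinate. In this region of the cattle genome, one stretch of DNA that the reference lacks can create both walls, one at its real location and one where the chromosome is unchanged. BWA MEM gives its reads the best placement on offer and clips whatever does not fit. Only carriers supply those reads, so the false location tracks head colour too.

Take high-molecular-weight DNA from homozygotes of each type, which avoids PCR's preference for the shorter allele. Amplify across each wall separately by long-range PCR, with primers in well-aligned flanking sequence. Check the sizes on 1% agarose and sequence the products with long reads. A carrier product that matches the reference throughout identifies an intact site.

Next, polish the extra sequence you recover with your short reads, place it using BLAST and add it to the reference. Adjust its junctions until they stop causing clips, then realign everyone and revisit both walls. Expect both to largely disappear. Put the sequenced junctions in your VCF and leave out any site that reads through unchanged.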